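Whatever crowds a recognition site can suppress binding without removing a single target molecule.

Thioflavin T, for example, glows when it lodges in grooves on amyloid fibrils. Grow amyloid-beta fibrils with a non-ionic amphipol polymer and the glow is feeble, although fibrils abound under the electron microscope. A polymer coating possibly keeps the dye out.

Similarly, a nanoparticle may carry ligands and yet pick up little of their partner protein when its polymer layer extends as far as they do. The ligands are probably submerged among the chains. In both systems, nearby material seems to decide what gets bound.

**Exercise**

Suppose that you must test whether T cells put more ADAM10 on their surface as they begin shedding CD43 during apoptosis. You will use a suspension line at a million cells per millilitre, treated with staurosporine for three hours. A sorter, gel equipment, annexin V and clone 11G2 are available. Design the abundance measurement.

**Solution**

The target's immediate neighbourhood differs between the groups, so a probe applied in place may undercount the more crowded one. Here 11G2 is the dye, its epitope is the groove, and the apoptotic membrane is the polymer layer. Even a true increase could register as a steep decline. A chemist can shorten a particle's coat, but this membrane change belongs to the process under study.

Staining with 11G2 is nearly lost on apoptotic T cells just as ADAM10-dependent shedding strengthens, probably because externalised phosphatidylserine leaves the epitope too near the membrane. It cannot establish relative abundance alone.

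Instead, sort intact annexin V-positive and negative cells. Label equal numbers with membrane-impermeant biotin on ice, quench, lyse and collect on streptavidin. Compare mature ADAM10 by denaturing immunoblot, including a no-biotin control for nonspecific capture and a cytosolic protein to reveal leaky cells.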